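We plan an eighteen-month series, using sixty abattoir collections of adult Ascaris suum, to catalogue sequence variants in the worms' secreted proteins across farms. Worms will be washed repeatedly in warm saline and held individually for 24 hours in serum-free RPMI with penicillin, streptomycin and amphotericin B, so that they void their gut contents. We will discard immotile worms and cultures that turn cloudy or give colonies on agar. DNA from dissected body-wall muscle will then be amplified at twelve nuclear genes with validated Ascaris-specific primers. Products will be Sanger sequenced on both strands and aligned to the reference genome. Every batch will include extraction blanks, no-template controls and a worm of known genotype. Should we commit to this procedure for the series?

The thing to establish is whose DNA reaches the sequencer, and whether it has changed on the way. Each worm arrives carrying pig material and gut microbes. Washing and voiding remove much of this, although resistant or unculturable organisms could survive in a clear culture. That would matter if you were analysing proteins in the medium, but you are amplifying dissected muscle with Ascaris-specific primers, so those passengers should contribute nothing readable.

A day in RPMI may alter what the worm expresses, but it will not rewrite its genotype. Discarding immotile or contaminated worms could bias the catalogue if those losses tracked alleles at your twelve genes. Nothing you describe suggests such a link, and handling damage and gut flora are much likelier causes.

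At dissection, a female contains sperm and fertilised eggs carrying other individuals' alleles. Taking body wall leaves the reproductive tract behind, and slight carryover would be swamped by muscle DNA in a Sanger trace.

The muscle itself raises a less obvious question. I know, as a feature of Ascaris biology, that its somatic cells discard part of the genome early in development, so muscle lacks some germline genes. Those genes are mainly expressed in the germline and early embryo, however, and proteins secreted by adult somatic tissues must come from retained genes. An eliminated target would also fail consistently in muscle, showing up in validation or your first batch, so it could not quietly corrupt eighteen months of data.

In the PCR, both alleles should then amplify and appear as double peaks where they differ. A rare variant under a primer could hide one, but that is an ordinary residual risk with validated primers, and nothing here makes it unusually large. Reading both strands helps resolve ambiguous calls, the blanks reveal contamination accumulating over the series, and the known worm reveals drift between batches.

I am confident that the sequences will represent the individual worms you collected. Yes, commit to the procedure as written.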